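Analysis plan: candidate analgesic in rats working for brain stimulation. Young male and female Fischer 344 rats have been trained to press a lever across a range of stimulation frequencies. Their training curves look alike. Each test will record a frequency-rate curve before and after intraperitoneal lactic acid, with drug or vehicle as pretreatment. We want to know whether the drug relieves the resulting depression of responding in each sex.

Acid concentration will be set separately for each sex. Despite similar baselines, females may need only a third as much. A shared weak stimulus favors rescue in males, while one 5.4% injection can nearly abolish female responding, with recovery incomplete two weeks later.

1. Fit sigmoids for maximal rate (Rmax) and half-maximal frequency (EF50). Require both within 15% of their means for five sessions.
2. Pilot ascending concentrations at 1 ml/kg, selecting similar, partial Rmax losses. Expect about 1.8% for females and 5.4% for males. Females will not receive 5.4%.
3. Calculate Rmax before minus after, and log EF50 after minus before. Females may change only in Rmax.
4. Retest only after each rat regains its original baseline.
5. Counterbalance treatments, including ketoprofen (3 mg/kg subcutaneously, 30 minutes before acid) as a positive control.
6. Analyze the sexes separately and report concentrations, since these are confounded with sex. Matched behavior does not establish equal pain.

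Evidence is limited, especially on recovery, and laboratories disagree, so our pilot will decide the final concentrations.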